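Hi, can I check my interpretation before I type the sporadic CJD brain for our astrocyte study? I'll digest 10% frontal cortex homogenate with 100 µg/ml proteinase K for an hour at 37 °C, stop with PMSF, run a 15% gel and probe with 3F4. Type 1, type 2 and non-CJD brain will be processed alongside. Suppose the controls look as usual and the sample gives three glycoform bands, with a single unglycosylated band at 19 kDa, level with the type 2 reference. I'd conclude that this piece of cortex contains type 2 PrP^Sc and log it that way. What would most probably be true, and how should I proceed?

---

An unglycosylated, protease-resistant fragment at 19 kDa is what defines type 2, against about 21 kDa for type 1. The 3F4 epitope, around residues 109 to 112, survives in both, so the antibody suits the comparison. What could put a band there misleadingly?

Incomplete digestion of normal PrP seems unlikely at this enzyme concentration, particularly with the non-CJD lane clear. A migration artefact is also unlikely when both references resolve as usual on the same gel and the sample lines up with one. Cleavage can vary with pH and metal ions, but parallel processing makes that a small concern, and a single band level with the reference gives me no sign of ragged digestion.

Could type 1 be present too? The types coexist in a substantial minority of sporadic cases, sometimes in different regions, and 3F4 can miss a minor type 1 component beside abundant type 2. That would matter if the claim were that the whole brain is pure type 2. The proposed entry says only that this piece of cortex contains type 2, which would remain true. Likewise, assigning MM2, MV2 or VV2 would need the codon 129 genotype, but no subtype is being claimed. Variant CJD also gives a 19 kDa fragment, yet it has a dominant diglycosylated band, and nothing described puts the sporadic diagnosis in doubt.

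I think it very probable that this cortex contains type 2 PrP^Sc. Run the blot as planned and, if it looks as described, log the frontal cortex sample that way.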